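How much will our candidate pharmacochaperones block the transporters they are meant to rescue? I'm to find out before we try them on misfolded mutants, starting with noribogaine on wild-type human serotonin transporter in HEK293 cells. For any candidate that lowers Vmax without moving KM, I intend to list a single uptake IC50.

An unchanged KM doesn't guarantee unchanged potency. Noribogaine shows no detectable KM shift, yet its IC50 drops to roughly a third when high serotonin accompanies both preincubation and uptake. A single low-serotonin value could therefore understate the block. The other candidates may or may not do this, so each needs checking. With KM around 2 µM, I'll titrate them at 0.1 and 10 µM serotonin, both with and without serotonin during a fixed 10-minute drug preincubation. I'll list one IC50 only where all four agree within tight intervals.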